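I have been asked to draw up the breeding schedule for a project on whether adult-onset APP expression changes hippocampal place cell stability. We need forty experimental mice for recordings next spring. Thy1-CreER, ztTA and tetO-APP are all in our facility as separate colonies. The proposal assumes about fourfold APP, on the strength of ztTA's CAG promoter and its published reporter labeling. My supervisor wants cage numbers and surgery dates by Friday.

Any recording phenotype will come at the end of a chain: tamoxifen activates CreER, Cre unlocks the converter, and tTA turns on APP. If one link fails, I will be scheduling surgery on forty mice with normal APP.

That makes the fourfold assumption my first problem. Reporter performance doesn't carry over reliably, and with neuronal CreER and tetO-APP, ztTA can give no detectable transgene. I should budget for onefold from it. I'll request ROSA-LNL-tTA, which should give two- to threefold, a plausible level for circuit work. That preference rests on one laboratory's experience, so our ztTA can be tested alongside it.

The schedule therefore starts with about four mice each of nontransgenic, responder only, converter plus responder, untreated triples and induced triples. I'll induce at eight weeks and harvest two weeks later. A 6E10 blot with a positive lysate will show whether human APP exists. Y188/GAPDH, divided by the nontransgenic mean, will give the level.

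On Friday I'll submit the pilot cage numbers. Surgery dates will depend on that blot.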